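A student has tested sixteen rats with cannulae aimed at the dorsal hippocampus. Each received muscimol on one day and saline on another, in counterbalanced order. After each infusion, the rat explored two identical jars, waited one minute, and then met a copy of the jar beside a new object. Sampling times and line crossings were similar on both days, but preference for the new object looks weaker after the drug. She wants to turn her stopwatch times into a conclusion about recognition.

Begin with what produces the times. A rat samples an object, retains something about it, and later divides its attention between that object and a new one. Let T be total test exploration and p the share given to the new object. Novel time is N = pT, and familiar time is F = (1 − p)T. Their difference depends on how much the rat explores overall, so divide by the total:

D = (N − F)/(N + F) = 2p − 1.

Reading D as recognition assumes that rats sampled comparably and were fit to perform. That can fail when inhibition is blocked in the ventral hippocampus. Picrotoxin there, at a supposedly subconvulsive 150 ng per side or even 100 ng, can cause wet dog shakes in most rats and reduce sampling, without aversive stress. Those effects then become leading explanations for a low D.

This student infused muscimol, a GABA-A agonist that suppresses firing. Seizures from blocked inhibition are therefore not at issue, and her sampling and crossing data give no hint of sedation. The ordinary analysis follows.

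1. Apply the predefined exclusions, including under 5 seconds of exploration in either phase, since tiny times make p unreliable.
2. Calculate D for each session, and compare muscimol with saline in a paired test.
3. Test the treatment-by-object interaction on raw times, because the ratio hides which time changed.
4. Compare treatments for each object. A rise in F suggests forgetting, while a fall in N may reflect altered novelty processing or salience.

If D is reliably lower, she can report that dorsal inactivation impaired object recognition. The brief delay is no reason to reject that reading, since the dorsal hippocampus can matter even at one minute. Laboratories disagree about this dependence, so she should check that it repeats in a fresh cohort.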